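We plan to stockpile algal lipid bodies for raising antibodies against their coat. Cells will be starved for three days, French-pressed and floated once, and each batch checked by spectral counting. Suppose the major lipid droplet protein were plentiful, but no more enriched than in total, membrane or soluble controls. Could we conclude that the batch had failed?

You would be letting one threshold condemn material that nobody has examined. Such thresholds reject real cases that lack the expected contrast. In screens of bacterial extracts, selective nucleotide binders can fall just below the hit line, probably because other proteins raise the background.

Your threshold is the marker's ratio, and you could lose a usable batch to it. Contaminants may dilute the marker in your fraction while shed coat raises it in the controls, though that explanation is untested.

In crude preparations like yours, a real, abundant coat protein can show no enrichment over any control. Stain the batch for neutral lipid, and keep it if the droplets are intact and the marker is abundant. When choosing further antigens to verify, admit the top 10% by length-normalised counts, whatever their ratios.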